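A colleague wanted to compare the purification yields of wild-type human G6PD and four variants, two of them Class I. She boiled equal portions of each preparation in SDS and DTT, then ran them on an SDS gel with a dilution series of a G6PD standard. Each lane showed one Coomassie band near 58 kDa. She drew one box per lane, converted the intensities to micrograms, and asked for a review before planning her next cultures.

Keep the single box per lane and use the yields as calculated. The routine checks apply: subtract local background, make sure every band lies within the linear range of the standards, and multiply the mass in each band by the total preparation volume divided by the volume of preparation loaded.

Severe G6PD variants need special interpretation when they enter an SDS gel unboiled, with no SDS or reductant in the sample. There, healthy enzyme mostly separates into monomers, while variants with impaired structural NADP+ binding can survive as a slow, defective dimer. Each dimer band must then be measured as its own fraction of the lane. That behavior has not been consistent across laboratories, so she should check it with wild type and K403Q if she ever runs such a gel.

These samples, however, were boiled in SDS and DTT. That treatment takes normal and distorted dimers apart alike, as the single band confirms. Its intensity is a fair measure of how much G6PD she recovered, and she can scale her cultures accordingly.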